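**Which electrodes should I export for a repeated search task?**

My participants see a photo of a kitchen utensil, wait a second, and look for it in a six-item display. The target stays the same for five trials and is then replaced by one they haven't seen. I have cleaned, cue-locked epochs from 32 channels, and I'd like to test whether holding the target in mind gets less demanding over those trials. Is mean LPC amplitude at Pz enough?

Export all channels, and check the late wave's sign and location before calling it an LPC. Object photos can evoke a frontocentral negative slow wave at that latency. It weakens as the target repeats, so voltage climbs, and LPC logic would tell you that an increasingly easy task was getting harder. Pz alone might miss it.

Reference to averaged mastoids, subtract a 200 ms pre-cue baseline, and average all five presentations together. Plot Fz, Cz and Pz, and map 475–700 ms. A centroparietal positivity justifies your plan. If you see sustained frontocentral negativity, export each person's signed Cz mean in that window for each presentation. Give the N2 (200–250 ms, Cz) and N400 (350–450 ms, sites from the pooled map) their own columns, since novelty and familiarity also change.

Run a Greenhouse–Geisser-corrected ANOVA on presentation. A positive later-minus-first difference then means a smaller slow wave. That label rests on limited evidence, so check any claim about demand against response times and, if your cues were lateralised, contralateral delay activity.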